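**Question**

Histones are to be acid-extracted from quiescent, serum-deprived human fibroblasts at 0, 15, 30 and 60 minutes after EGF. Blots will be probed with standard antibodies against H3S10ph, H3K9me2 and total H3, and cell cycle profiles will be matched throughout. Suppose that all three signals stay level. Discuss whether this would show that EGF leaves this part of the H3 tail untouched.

**Model answer**

Two adjoining features are being measured with probes designed for each in isolation. When one feature covers the site by which another is recognised, molecules bearing both can escape detection. Something comparable happens in Pseudomonas biofilms: RNA lying on DNA fibres seems absent because its DNA partner keeps probes away.

Here dimethylated lysine 9 is the shield and phosphoserine 10 the hidden target, since many H3S10ph antibodies do not bind tails carrying both. Phosphorylation would be underestimated most where those tails are most plentiful, flattening a real peak. Nor would the H3K9me2 blot reveal it through a loss of signal. That pool is a few hundred times larger, so converting a sliver makes no measurable difference.

The conclusion would thus be unsafe. Starved fibroblasts can answer EGF with a rise detectable only as H3K9me2S10ph, peaking near 30 minutes. This has not held in every laboratory, so it must be checked by measuring the combined mark itself. Select an antibody that binds the doubly modified peptide and neither the single marks nor the unmodified tail. Probe the same extracts with it alongside conventional H3S10ph, keep each within its own linear range, and plot the two marks separately relative to total H3.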